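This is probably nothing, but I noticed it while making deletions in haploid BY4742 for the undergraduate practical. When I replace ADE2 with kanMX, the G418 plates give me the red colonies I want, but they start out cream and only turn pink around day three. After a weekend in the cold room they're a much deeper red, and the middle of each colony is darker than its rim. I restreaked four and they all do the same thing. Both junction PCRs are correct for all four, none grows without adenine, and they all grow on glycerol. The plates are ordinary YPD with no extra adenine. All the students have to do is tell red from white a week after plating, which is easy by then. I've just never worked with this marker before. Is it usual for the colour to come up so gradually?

Yes, that's exactly how ade2 mutants behave. YPD contains some adenine from the yeast extract, and while it lasts, the cells keep their own purine synthesis turned down and stay cream. Once it runs low, the pathway switches on and stalls at the missing Ade2 step, and the accumulating intermediate forms a red pigment in the vacuole.

The centres are darker because those cells are older and ran short first, and pigment continues to develop in the cold. With both junctions correct, an adenine requirement and growth on glycerol, your four isolates need no more checking.

For the practical, a few habits help:

- Grow the plates for three days at 30 °C, then keep them at 4 °C until the class.
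- Stay with plain YPD, since the extra adenine in YPAD delays or suppresses the colour. Use the same batch of yeast extract if you can.
- Aim for 100 to 200 colonies per plate, and include the BY4742 parent as a white reference.
- Start from a frozen stock each year, because white variants blocked earlier in the pathway can take over during repeated subculture.

Freeze one or two of your isolates in 15% glycerol and go ahead as planned.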